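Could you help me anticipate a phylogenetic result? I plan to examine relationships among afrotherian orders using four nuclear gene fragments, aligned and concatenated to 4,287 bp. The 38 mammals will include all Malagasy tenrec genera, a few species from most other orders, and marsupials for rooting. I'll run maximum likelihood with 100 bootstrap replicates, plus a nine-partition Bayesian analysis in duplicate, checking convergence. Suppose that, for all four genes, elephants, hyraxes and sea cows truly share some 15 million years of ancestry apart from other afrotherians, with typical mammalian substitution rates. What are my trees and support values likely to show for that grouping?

I would start with how much signal 15 million years leaves. At roughly 0.001–0.002 substitutions per site per million years, 4,287 bp should accumulate about 65–130 changes on the branch leading to elephants, hyraxes and sea cows. Some will be overwritten, but dozens should survive, and a handful of uncontradicted changes is enough for high bootstrap support. Since all four genes share this history, their signals should add together.

I wonder whether the dense tenrec sampling could steer the result. It would have to distort the substitution model or create enough false similarity to outweigh those dozens of changes. Yet likelihood does not give a clade extra votes for having more species. The extra tenrecs mainly subdivide their own branches and improve reconstruction of their ancestor, which should help slightly. They might affect very short branches elsewhere in Afrotheria, but hardly this one.

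I also consider whether the distant marsupials could attract the relatively fast hyrax lineage. That would require extensive convergence, which is unlikely with these nuclear sequences, model-based methods and other placentals intervening. Rooting uncertainty should mainly affect the base of the placental tree.

So I expect both analyses to recover elephants, hyraxes and sea cows as a clade, Paenungulata, with bootstrap support of about 95–100% and a posterior probability at or near 1.00 in both runs. The branching order among the three may well remain weakly supported, because their long shared stem says nothing about how quickly they then separated.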